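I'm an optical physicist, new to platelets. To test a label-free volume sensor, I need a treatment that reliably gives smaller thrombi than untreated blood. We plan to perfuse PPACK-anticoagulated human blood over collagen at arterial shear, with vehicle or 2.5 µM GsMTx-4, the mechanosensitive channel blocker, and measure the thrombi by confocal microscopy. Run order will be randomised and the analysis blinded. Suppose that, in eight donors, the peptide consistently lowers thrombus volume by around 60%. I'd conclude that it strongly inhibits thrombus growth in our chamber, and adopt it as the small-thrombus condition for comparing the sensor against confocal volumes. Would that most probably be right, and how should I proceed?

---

What the sensor test needs is a reproducible difference in physical thrombus size. GsMTx-4 acts through the lipid bilayer and is not specific to one channel, so attributing its effect to Piezo1 would need more evidence. That uncertainty does not matter for producing smaller thrombi, and neither does the possibility that reduced initial adhesion contributes to the reduced growth.

PPACK inhibits thrombin while preserving physiological calcium, so the deposits should be mainly platelet aggregates with little fibrin. This limits extrapolation to full clots but applies equally to both arms. Ageing of the blood and subjective scoring are addressed by randomisation and blinding, while consistency across eight donors makes chance or one unusual responder an unlikely explanation.

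The remaining question is whether a smaller confocal volume really means a smaller object. Confocal volumes depend on fluorescence and segmentation, so a treatment that dimmed the label could mimic shrinkage. However, nothing described suggests such dimming, and it would have to be severe to remove 60% of the volume of well-stained aggregates whose outlines and heights are resolved. Attenuation with depth would tend to undercount the larger control thrombi, and axial blur tends to inflate small objects proportionally more, so both would more probably understate the reduction. Inhibition is also biologically plausible, because calcium entry through mechanosensitive channels can support platelet activation under shear.

The conclusion is therefore most probably right for this chamber, and the peptide can be adopted as the small-thrombus condition. Proceed with paired vehicle and peptide runs from each donor, measuring the same thrombi with both instruments as close together in time as possible. Judge the sensor against each measured confocal volume, so that the comparison holds even when a donor's response departs from 60%.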